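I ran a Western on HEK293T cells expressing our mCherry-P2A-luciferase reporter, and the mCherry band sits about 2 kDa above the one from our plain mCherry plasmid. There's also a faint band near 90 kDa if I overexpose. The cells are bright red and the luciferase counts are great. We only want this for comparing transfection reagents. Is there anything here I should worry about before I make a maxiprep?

Nothing here is worrying, so go ahead with the maxiprep. Both bands are what you'd expect from a working P2A construct.

- The 2 kDa shift comes from P2A itself. The ribosome skips a peptide bond near the end of the peptide, leaving about 20 extra residues on mCherry.
- The faint 90 kDa band matches mCherry fused to firefly luciferase. Skipping is never quite complete, and a trace that only appears on overexposure won't affect your comparison.

Use an endotoxin-free kit and make enough for the whole comparison, so that DNA quality is the same for every reagent. In a 96-well plate, a good starting point is 100 ng per well on cells at 70 to 80% confluence. Test three reagent-to-DNA ratios in triplicate, since each reagent has its own optimum, and include untransfected wells. Read everything at one time point between 24 and 48 hours, using mCherry for the percentage transfected and luciferase for total expression, with a viability measurement to catch toxicity.

With counts this strong, check a lysate dilution series to make sure the luminometer isn't saturating. HEK293T cells also transfect so easily that good reagents can look identical. If they do, dilute the reporter tenfold with empty vector, keeping total DNA constant, to help separate them.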